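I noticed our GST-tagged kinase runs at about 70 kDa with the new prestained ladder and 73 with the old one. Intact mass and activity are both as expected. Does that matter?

It doesn't matter. The dyes on prestained markers alter their migration, so a 3 kDa difference between ladders is routine. Intact mass is far more accurate, and both that and the activity are right. Note which ladder you used and carry on.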